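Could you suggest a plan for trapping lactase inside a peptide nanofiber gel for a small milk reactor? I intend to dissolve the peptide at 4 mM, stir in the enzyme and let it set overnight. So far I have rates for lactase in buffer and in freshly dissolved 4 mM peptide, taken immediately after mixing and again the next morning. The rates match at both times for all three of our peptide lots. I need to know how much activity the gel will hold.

Go ahead and set the gel around the lactase. Building and washing fibers beforehand matters when unassembled peptide inhibits an enzyme, but yours keeps its full rate in fresh peptide at the working concentration, through the whole setting period.

Cast gels from each lot, rinse them, and assay both gels and rinses. Divide each gel's total activity by that of an equal amount of free lactase held under the same conditions. Activity in the rinses shows what escaped. Keep the gels thin so that slow lactose diffusion does not hide retained enzyme.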